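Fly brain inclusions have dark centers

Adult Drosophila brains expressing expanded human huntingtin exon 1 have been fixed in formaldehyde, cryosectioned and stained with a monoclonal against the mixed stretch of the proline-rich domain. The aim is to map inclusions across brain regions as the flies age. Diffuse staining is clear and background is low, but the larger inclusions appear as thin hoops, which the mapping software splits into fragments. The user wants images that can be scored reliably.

Most people first add detergent or heat retrieval to help the antibody in. That assumes an entry problem, yet antibodies against this stretch tend to outline inclusions that other clones can fill without either treatment.

Change the antibody combination first. On sections without retrieval, pair the existing antibody with one from another host species that recognizes the pure proline repeats. Try several such clones, since one failure means little, and process nontransgenic brains alongside. Compare the two intensity traces across each hoop.

If the added antibody fills the hoops, general exclusion is unlikely, and rim and interior appear to differ in epitope availability. If all clones give hoops, restricted entry, masking and epitope loss remain possible.

For the map, accept objects detected in either channel, and record whether each antibody rings, fills or misses them. Keep the original antibody, because repeat antibodies miss some inclusions and show diffuse protein poorly.

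The evidence is mostly qualitative and comes from cultured cells and mouse tissue. Penetration could still matter in flies, so check both young and old brains.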